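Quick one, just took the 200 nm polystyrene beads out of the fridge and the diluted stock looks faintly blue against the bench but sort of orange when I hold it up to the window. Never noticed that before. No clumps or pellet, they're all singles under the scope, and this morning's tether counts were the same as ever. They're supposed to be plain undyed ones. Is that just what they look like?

Yes, that's just what they look like. Particles this small scatter blue light more strongly than red, so against the bench you see the scattered blue, and against the window you see the orange light that got through. It's the same effect that gives you a blue sky and a red sunset, and no dye is needed.

It shows best at intermediate dilutions, since concentrated stock scatters so much that it looks milky white. You probably just caught this tube in the right light. With single beads under the scope and normal tether counts, there's nothing to check, so mix gently and use them as usual.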